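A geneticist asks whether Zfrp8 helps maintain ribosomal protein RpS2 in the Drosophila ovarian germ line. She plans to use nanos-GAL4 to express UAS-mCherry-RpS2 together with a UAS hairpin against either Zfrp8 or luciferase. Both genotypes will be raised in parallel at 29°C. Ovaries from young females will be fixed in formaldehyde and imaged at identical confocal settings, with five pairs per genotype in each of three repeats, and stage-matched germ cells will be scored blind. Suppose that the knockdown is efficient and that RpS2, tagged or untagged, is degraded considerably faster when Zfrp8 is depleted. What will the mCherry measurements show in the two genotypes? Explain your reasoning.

We can write the reporter level as its synthesis rate divided by its rate constant for loss. If synthesis is equal and degradation speeds up, the level falls. Now let's imagine that the images misled us and ask where that could have happened.

First, synthesis might differ because the reporter depends on GAL4. Both genotypes carry the same driver and two UAS constructs at the same temperature, so competition for GAL4 is matched. To hide the effect, Zfrp8 depletion would have to raise reporter production by about as much as it accelerates loss, and we have no reason to expect that. Impaired ribosome production would more likely deepen the decrease.

Second, we see mCherry, which could outlive the RpS2 attached to it, particularly in lysosomes. The luciferase control would not reveal this. However, most of the fluorophore would have to survive to erase the difference. Unassembled ribosomal proteins are usually cleared by the proteasome, often before a slow-maturing tag has even become fluorescent, and lysosomal remnants would appear as puncta without restoring the diffuse signal.

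Third, knockdown might arrest development and leave us comparing different cells, but matching stages largely deals with that.

We should therefore see clearly lower mCherry fluorescence in Zfrp8-depleted germ cells than in luciferase controls, especially in the cytoplasm, where most ribosomes reside. The fold decrease need not equal the fold increase in degradation, because growth also dilutes the protein. The result would support a role for Zfrp8 in maintaining RpS2, although intensity alone would not identify degradation as the mechanism.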